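A macrophage can be rich in the channel protein CALHM6 and release no detectable ATP through it when calcium is withdrawn, although that treatment opens a related channel. The protein is probably waiting inside the cell until immune activation brings it to the surface. The borrowed test makes it seem useless.

Locust neurons spring a similar surprise. Loaded with calcium dyes that serve well in other insects, they pump several of them out or shut them in internal compartments. A responsive neuron then seems sluggish. In both cases, having the molecule is no guarantee of having it where it works.

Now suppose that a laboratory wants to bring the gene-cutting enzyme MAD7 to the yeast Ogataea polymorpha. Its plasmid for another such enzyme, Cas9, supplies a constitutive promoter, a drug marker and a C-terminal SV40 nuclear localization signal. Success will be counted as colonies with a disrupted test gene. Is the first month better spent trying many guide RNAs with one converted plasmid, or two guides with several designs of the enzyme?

The nucleus is to MAD7 what the cell surface is to the channel, and the inherited signal is the borrowed protocol. Should it deliver badly, every guide would look poor, and the laboratory might abandon a useful enzyme. Neither stimulating the cells nor replacing the molecule outright is the natural answer here, since this protein's address can be rewritten.

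Several designs are the better investment. In the related yeast Komagataella phaffii, replacing SV40 with the signal from that host's Set7 protein can improve MAD7 editing more than tenfold, though whether it improves nuclear entry or avoids a toxic nuclear excess is unknown. Rewriting the gene in the host's preferred codons, however, can wipe out editing and make transformants scarce.

The evidence is slim, and for Ogataea it supplies only a suspicion. To settle it, pair SV40 and Set7 signals with each of several coding sequences, beginning with human-codon versions. Compare them guide for guide, count transformants, score 40–70 random colonies per construct, and confirm the leader at another gene.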